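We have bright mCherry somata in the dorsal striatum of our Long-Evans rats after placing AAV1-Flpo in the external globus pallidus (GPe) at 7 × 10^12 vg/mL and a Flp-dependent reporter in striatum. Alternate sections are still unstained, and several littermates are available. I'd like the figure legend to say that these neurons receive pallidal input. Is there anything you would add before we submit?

Compare your cells' distribution with those of anterogradely labeled GPe boutons and of neurons filled by FluoroGold from the same GPe site. Fluorescence alone cannot establish direction, because AAV1 also moves retrogradely.

Stain for mu-opioid receptor, then count within striosomes and equal adjacent matrix areas inside the reporter's spread. Retrograde labeling should put about half the cells in matrix, while transsynaptic labeling should follow the boutons' strong matrix bias.

Your protocol appears to label mostly recipients despite the heavy return projection. Experience elsewhere is mixed, however, so write "putative recipients" only if your counts agree.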